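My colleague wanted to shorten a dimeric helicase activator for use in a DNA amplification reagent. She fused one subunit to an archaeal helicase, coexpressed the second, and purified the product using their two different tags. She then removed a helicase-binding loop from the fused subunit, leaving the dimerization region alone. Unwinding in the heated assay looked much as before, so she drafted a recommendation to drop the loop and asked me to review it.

The recommendation is premature, because nothing shows that the shortened complex survives the assay. Binding to the helicase may be what keeps the activator chains together. Without the loop, the unfused chain could leave after purification and pair with another, producing normal activator that works on neighboring helicases.

I asked her chiefly for size exclusion with multiangle light scattering on each construct at the unwinding temperature, ideally in the same buffer. She should look for free activator dimer and assemblies of about double mass. A cold run, or one on the parent alone, would leave the question open.

She should also make the opposite deletion and the double deletion, retain only early stoichiometric fractions from the second resin, and assay soon after cold gel filtration. Helicase alone and an unfused mixture provide the comparisons. Compensation is only a possibility so far, and adding graded amounts of normal dimer to the double deletion would probe it.

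She can call the loop dispensable if the active mutant remains one correctly sized species. Otherwise, her unwinding rate describes a mixture.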